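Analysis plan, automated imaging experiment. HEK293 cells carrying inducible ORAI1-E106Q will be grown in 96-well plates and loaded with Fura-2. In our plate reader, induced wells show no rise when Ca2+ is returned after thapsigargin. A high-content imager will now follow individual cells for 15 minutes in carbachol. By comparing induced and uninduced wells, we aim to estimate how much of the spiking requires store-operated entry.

Flat well traces arise whenever influx falls below detection, and such influx may still refill stores enough for spiking. E106Q can leave HEK293 cells oscillating although it largely silences HSG salivary cells, so induction cannot define zero entry.

Every imaging plate will therefore include induced and uninduced wells with and without 5 µM Gd3+, all in 2 mM Ca2+. We will estimate dependence on entry against the Gd3+ wells, comparing oscillating and plateau fractions and spike frequency. If Gd3+ stops the spiking left after induction, we will report probable residual entry.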